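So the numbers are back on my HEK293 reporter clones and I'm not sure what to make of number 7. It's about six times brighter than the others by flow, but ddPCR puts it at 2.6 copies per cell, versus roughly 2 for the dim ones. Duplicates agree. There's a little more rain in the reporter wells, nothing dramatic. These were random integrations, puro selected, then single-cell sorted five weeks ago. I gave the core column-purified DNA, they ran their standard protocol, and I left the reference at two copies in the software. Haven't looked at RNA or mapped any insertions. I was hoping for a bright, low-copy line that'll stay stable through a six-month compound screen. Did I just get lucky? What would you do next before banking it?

Possibly, but my bet is that clone 7 carries a tandem array. Without digestion, linked copies share a droplet and count once, and the core's standard protocol may not include an effective digest. Arrays are prone to silencing, which matters over six months.

Freeze a few early vials now, then do the following before making the master bank:

1. Ask the core whether they digested, and with what enzyme, mix and temperature, since HindIII-HF and BamHI-HF may barely cut in QX200 EvaGreen Supermix unless warmed to 37 °C. Run clone 7 and a dim clone with and without an enzyme that cuts once per construct, outside both amplicons. Predigest in its own buffer and check for a smear on a gel. A jump after digestion confirms linked copies.
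2. Add a second reference on another chromosome. HEK293 is roughly triploid, and a three-copy reference would turn 2.6 into 3.9, though that wouldn't explain the brightness difference.
3. Passage clone 7 and two backups with and without puromycin for six to eight weeks. Track median brightness and the negative fraction weekly against beads, and check the response to a control compound.

If the count stays low, you probably have a favourable insertion site, and I'd bank it once expression holds. An array with stable expression and a good assay window is usable too. If it drifts, choose another clone or target a single copy to AAVS1.

Either way, thaw a fresh vial every four to six weeks during the screen, so no culture has to last six months.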